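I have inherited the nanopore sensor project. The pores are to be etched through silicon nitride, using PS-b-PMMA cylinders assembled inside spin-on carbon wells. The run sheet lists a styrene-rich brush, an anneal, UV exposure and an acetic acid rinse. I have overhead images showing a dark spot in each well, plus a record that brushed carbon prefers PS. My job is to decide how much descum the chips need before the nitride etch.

Holes that look open from overhead can end on tens of nanometers of PS. A brush that makes carbon prefer PS can leave TEOS preferring PMMA, so the floor gathers a separate PMMA layer whose PS partners block the cylinder. Whether my nitride does likewise needs checking.

I'll anneal lamellar PS-b-PMMA at 1.25 periods on brushed nitride. If it forms holes, matching bare oxide, I should expect plugs. Then I'll time a directional oxygen descum from the residue seen in TEM sections, dividing thickness by in-hole rate and adding overetch.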